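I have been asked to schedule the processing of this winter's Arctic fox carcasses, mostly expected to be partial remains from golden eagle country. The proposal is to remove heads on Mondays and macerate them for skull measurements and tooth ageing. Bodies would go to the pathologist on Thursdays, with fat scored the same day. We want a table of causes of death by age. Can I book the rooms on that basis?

This timetable sends part of each specimen through an irreversible step before the diagnosis is made. That is costly when a specimen is already incomplete, because the part being processed may hold the only evidence left. Scavenging birds may have eaten the wounds from these bodies. The mouth, however, can still contain feathers, probably from the fox biting its attacker. Maceration would lose them, and cutting off the head could spoil the neck. Our table would understate eagle kills, and clean, unpunctured skulls would give false reassurance.

The pathologist has to come first. I'll ask the collectors to record jaw position and open the mouth before moving the head. They should photograph feathers where they lie, lift them with clean forceps and keep them dry, apart from any found nearby. On Monday, the pathologist can sample wound margins for DNA and skin the back of the neck and shoulders, where talon wounds can occur with no skull damage. Severed ribs need a search for tooth marks, since eagles also cut them while feeding.

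Maceration moves to Thursday. I'll hold the final table until the feathers are identified, and list cases resting on eagle feathers alone separately, as probable.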